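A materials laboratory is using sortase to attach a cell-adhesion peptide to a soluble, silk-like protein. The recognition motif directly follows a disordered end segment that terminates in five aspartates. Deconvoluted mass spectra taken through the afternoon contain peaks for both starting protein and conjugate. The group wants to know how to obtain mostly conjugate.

Product appears in these spectra only after sortase engages the motif, and engagement depends on neighboring residues as well as exposure. Adjacent acidic residues can slow the reaction, so substrate may persist even on a disordered chain. It follows that moving the aspartates away should help. Insert one glycine before the motif for high conversion in roughly four hours at room temperature, or a ten-residue glycine-serine spacer for roughly half an hour, assuming plentiful peptide. The mechanism and generality remain uncertain, so verify by tracking product area over the total area of product, substrate and hydrolyzed protein.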